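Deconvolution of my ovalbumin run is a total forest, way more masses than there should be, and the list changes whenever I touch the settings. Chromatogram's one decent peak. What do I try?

Most likely the software is overfitting a very heterogeneous protein. Ovalbumin has dozens of real glycosylated and phosphorylated forms that coelute, but masses that move with the settings are probably artifacts.

Start with the raw spectrum averaged across the peak. If each charge state shows a resolved, repeating cluster, fix the processing. Use an algorithm for isotopically unresolved data, such as UniDec, ReSpect or MaxEnt1, and feed it only the cleanest charge states. Search 40 to 50 kDa in 1 Da steps, match the peak width to a raw peak, and begin with a 5% threshold. Run a wider range once to check that you haven't excluded anything.

Expect the main forms around 44 to 45 kDa, spaced by 162 (hexose), 203 (HexNAc) and 80 Da (phosphate). Trust those that appear in at least four consecutive charge states and survive modest changes in settings.

If the raw spectrum is a smear, or shows steps of 22, 98 or 114 Da, desalt longer, use 0.1% formic acid and raise the source energy gradually. On an Orbitrap, try low resolution with 5 to 10 microscans. If the 114 Da steps (TFA adducts) persist on an Exactive-type instrument, try All Ion Fragmentation at its lowest energy, since the collision cell may strip adducts that the source cannot.

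If it is still crowded, denature and reduce an aliquot, then treat it with PNGase F and a phosphatase. Collapse toward one main mass near 42.8 kDa confirms that the underlying complexity was real.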